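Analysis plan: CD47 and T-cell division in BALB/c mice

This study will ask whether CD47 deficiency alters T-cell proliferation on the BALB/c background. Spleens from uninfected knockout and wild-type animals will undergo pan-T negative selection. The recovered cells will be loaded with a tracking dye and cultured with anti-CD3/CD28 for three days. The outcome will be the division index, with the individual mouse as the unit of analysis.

BALB/c mice lack NK1.1, so NKp46 and CD122 will be used to check for NK-lineage carryover. The reason for checking comes from uninfected germline Cd47−/− C57BL/6 mice and the Miltenyi Pan T Cell Isolation Kit II. In that setting, immature NK cells lacking the depletion targets persist in greater numbers in knockout preparations, and NK1.1+ cells divide more in stimulated knockout cultures. A similar imbalance here would bias an ungated index.

Before dye loading, all preparations will be Fc-blocked and stained for viability, CD3, CD4, CD8, NKp46 and CD122. Unselected splenocytes will guide the NK gate among CD3−CD4−CD8− cells. Live-cell input will equal the target T-cell count divided by the CD3+ proportion of live singlets.

Following a second stain at harvest, the index will be calculated within NKp46-negative CD4+ and CD8+ cells. CD122 will not serve for exclusion, because activated T cells express it.

Low, comparable carryover will leave this analysis sufficient. Otherwise, sorted CD4+ and CD8+ cells will be cultured alongside at matched T-cell input, and only differences retained after sorting will be ascribed to T cells.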